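When does removing one thing change another? Botanists dose Arabidopsis buds repeatedly with iodide to clear hydrogen peroxide. The petals' superoxide signal then rises, by an unknown route, so a change in cell shape cannot be blamed on peroxide loss alone.

Microbiologists add catalase to honey to learn how much bacterial inhibition depends on peroxide. The enzyme can also blunt methylglyoxal, a separate antibacterial, for reasons still unproven, which inflates peroxide's share. Neither treatment leaves the remainder as it was.

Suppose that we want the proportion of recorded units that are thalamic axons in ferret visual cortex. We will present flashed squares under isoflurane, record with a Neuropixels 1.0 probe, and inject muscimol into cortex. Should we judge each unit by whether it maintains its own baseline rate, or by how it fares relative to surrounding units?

The first option requires an untouched remainder, but connected processes often shift together. If axons decline with cortex, as methylglyoxal's action does with peroxide's, they will be scored as local and their proportion underestimated. The analogy cannot supply the direction, since superoxide rises.

That comes from mouse visual cortex, where muscimol can reduce axonal firing by some 80%, possibly by withdrawing feedback from the thalamus. The evidence is mixed across laboratories, and ferrets need their own check.

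Choose the second option, seeking persistent firing where surrounding neurons are nearly silent. Incompletely silenced cells also persist, so require a slow second peak in the averaged waveform, using the mouse guide of over 1 ms and more than 10 channels. Finally, inject tetrodotoxin into the visual thalamus. True axons should stop firing. Leave conflicting cases unclassified.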